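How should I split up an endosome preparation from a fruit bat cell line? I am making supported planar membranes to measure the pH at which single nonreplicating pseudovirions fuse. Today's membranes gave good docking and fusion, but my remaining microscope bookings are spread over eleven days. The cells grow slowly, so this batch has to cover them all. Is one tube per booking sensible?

Yes, provided the tubes stay at 4 °C. Do not put them at −80 °C. Thawed endosomes can spread into malformed membranes that still dock particles but no longer support fusion, which you could mistake for the wrong pH. Make membranes as needed and finish within two weeks, allowing for roughly a quarter less fusion by the end. That guide comes from Lassa pseudovirions and may differ for your system. Check smoothness and fused/docked counts at one reference pH now and at every booking, because docking alone will hide the damage.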